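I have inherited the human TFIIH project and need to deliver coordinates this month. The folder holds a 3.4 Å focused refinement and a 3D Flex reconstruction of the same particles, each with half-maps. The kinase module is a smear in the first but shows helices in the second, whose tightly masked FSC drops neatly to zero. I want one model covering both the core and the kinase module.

Most people would refine everything against the prettier map. But its halves share a deformation model, and masking can conceal overfitted solvent noise. I'll calculate unmasked FSCs from both pairs of unfiltered half-maps, reading out to Nyquist. A high-frequency bump or plateau unique to 3D Flex would make me reserve that map for restrained fitting of the kinase module, low-pass filtered to local resolution and well coarser than the onset. I'd then refine the whole model against the focused map, keeping reference restraints. If the curve is clean, I can use the flexible map to its local resolution.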